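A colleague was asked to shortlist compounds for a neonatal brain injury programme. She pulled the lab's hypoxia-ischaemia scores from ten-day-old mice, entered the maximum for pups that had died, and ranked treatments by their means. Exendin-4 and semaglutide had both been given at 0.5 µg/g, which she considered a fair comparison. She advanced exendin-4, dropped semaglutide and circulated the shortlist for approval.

Dropping semaglutide is premature. Unlike exendin-4, it can cause lasting hypoglycaemia and deaths in injured pups at this dose, so its mean may combine protection with toxicity. Report mortality and survivors' scores separately. Then check glucose in injured pups, including vehicle controls, at baseline, 30 minutes, 2 hours and 24 hours. If it drops, retest one 0.25 µg/g injection alongside the original dose and vehicle, each with and without 2 mg/g oral glucose, confirming that levels recover. Evidence for masking is limited, so let that retest decide the ranking.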